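Dear student,

How would you know if your method had changed your baseline?

People studying blood vessel cells add antibody to mark a protein as it is secreted. The antibody also traps that protein at the exit. Add a drug that disrupts actin, and secretory granules fuse with one another far more often. The drug gets the credit, although alone it does little.

People tracking fat cells in fly pupae light up actin with fluorescent reporters. One reporter slows the cells, probably by stabilising actin. Another alters their speed for unknown reasons while the pictures look normal. Comparing animals with and without the reporter exposes the bias.

In both, something given to every group acts on the machinery under study, so comparing those groups cannot reveal it. Now consider your proposal.

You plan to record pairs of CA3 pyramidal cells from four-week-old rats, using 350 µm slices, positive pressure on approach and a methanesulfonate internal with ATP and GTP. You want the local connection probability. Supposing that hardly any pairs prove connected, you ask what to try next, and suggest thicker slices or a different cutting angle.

Both changes would keep the same pipette solution, which is your antibody or reporter. Synaptic transmission is the machinery it touches, and your clean traces would be the normal-looking pictures. You could get a low count at every angle and wrongly decide that the cells seldom connect.

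Whole-cell recording can itself conceal these connections, possibly because approaching pipettes spill ATP and GTP. Expect 1% or less the standard way, against perhaps 4–5% without nucleotides or by voltage imaging, although that rests on limited evidence.

So first interleave standard and nucleotide-free internals in separate, matched slices, about 500 directions each, watching for rundown. Fill and trace the cells too. Frequent axon-to-dendrite contacts between silent pairs would argue against cutting damage as the explanation.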